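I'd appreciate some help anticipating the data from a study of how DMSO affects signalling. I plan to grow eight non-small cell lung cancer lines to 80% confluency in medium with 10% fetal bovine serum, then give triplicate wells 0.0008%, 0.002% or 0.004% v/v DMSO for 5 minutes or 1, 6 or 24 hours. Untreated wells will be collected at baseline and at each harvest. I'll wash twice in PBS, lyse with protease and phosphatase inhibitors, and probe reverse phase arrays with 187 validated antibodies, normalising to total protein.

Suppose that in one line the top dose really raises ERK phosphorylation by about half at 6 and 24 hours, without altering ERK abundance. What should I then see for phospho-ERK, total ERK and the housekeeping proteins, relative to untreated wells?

Let's follow the phosphate on ERK from the living cell to the final number. We start with 0.004% DMSO, roughly 0.6 mM. Could that kill cells or slow growth enough to change the whole protein profile? Those effects usually need something approaching 0.5–1%, over a hundred times our top dose. Toxicity is therefore unlikely, and normalising to total protein absorbs small differences in cell number. The cultures will crowd and deplete their medium over 24 hours, but our time-matched untreated wells share that drift, provided they get the same medium additions.

Next we wash. ERK stays inside intact cells, so we lose mainly serum protein and a few floating cells. Its phosphate can turn over within minutes, though, and the inhibitors only arrive at lysis. To erase our difference, washing would have to reset phosphorylation or affect treated wells preferentially, since losing the same fraction everywhere preserves the ratio. Two quick, cold washes are unlikely to do either. The usual denaturing array buffer then stops the enzymes and recovers both cytoplasmic and nuclear ERK, so little of the activated pool is left behind.

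Now we print the lysate, and the nitrocellulose retains ERK in both forms. With no size separation, any off-target antibody binding adds to the spot. If, for illustration, that made up a fifth of the control signal, a true 1.5-fold rise would read as 1.4. Background would have to dominate to hide it, which is unlikely with a validated antibody and serum-grown cells. Finally, we divide by total protein, which phosphorylation leaves essentially unchanged.

In that line at the top dose, we should see phospho-ERK at about 1.5 times the matched untreated value at both 6 and 24 hours, perhaps slightly less. Total ERK and the housekeeping proteins should stay near 1.0, so the ratio of phospho-ERK to total ERK should also be about 1.5.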